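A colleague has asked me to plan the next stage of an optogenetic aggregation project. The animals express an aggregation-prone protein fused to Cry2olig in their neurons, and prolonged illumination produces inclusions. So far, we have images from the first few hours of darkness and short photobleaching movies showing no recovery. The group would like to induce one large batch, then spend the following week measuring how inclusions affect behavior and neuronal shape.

Our observations stop after a few hours, while the assays run for a week. Nothing in hand covers that gap. The movies certainly don't: with a six-hour half-life, only around 0.2% of the material would leave each minute, and I would never see it.

TDP-43::Cry2olig in worm neurons can remain immobile after six dark hours and still dissolve near twelve, eventually looking mainly nuclear again. That timing is approximate and applies to low expression, and experience elsewhere is mixed. Our inclusions could last longer, so I have to time them myself.

First, I'll assign separate cohorts to lights-off and to 1, 6, 12, 16 and 24 hours of darkness, extending the series if inclusions remain. Revisiting the same animals with blue excitation could rebuild what I am trying to watch disappear.

Second, I'll include unilluminated animals of matching age and a Cry2olig-only line. After long induction, even the tag's own clusters can be sluggish for an hour, so kinetics from brief pulses in cultured cells won't serve.

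Third, I'll count along a constant 20 micrometers of neurite and calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)]. N is the mean count with illumination, and D is the mean without it. I'll accept a decline as reversal only if the neurons are intact and the normal distribution returns, which for TDP-43 means mostly nuclear.

Fourth, and most important, every assay needing inclusions goes where R is still about one. That probably means staggered batches, each finishing illumination on its test morning. Until the curve exists, we start at once, stop by six hours, and image siblings during testing.

Finally, I'll compare behavior against the same strain kept dark and against illuminated Cry2olig-only animals, since both can have defects. Unless imaging shows otherwise, I'll label next-day measurements as recovery, where any lingering impairment may be old damage.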